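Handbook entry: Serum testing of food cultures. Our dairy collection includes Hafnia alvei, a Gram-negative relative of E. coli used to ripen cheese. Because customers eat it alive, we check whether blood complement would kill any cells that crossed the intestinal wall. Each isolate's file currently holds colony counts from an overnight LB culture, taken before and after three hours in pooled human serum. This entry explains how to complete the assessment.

Serum counts reflect both the isolate and the medium that fed it. An E. coli killed after growth in LB can multiply in serum after growth in minimal medium, so check whether Hafnia does likewise.

1. Grow isolates and controls in both LB and M9 with 0.4% glucose, because the effect varies by strain. Wash starters and add only required supplements, to keep rich nutrients out.
2. Harvest at matched growth phase so that comparisons are fair. Wash and dilute to about 10⁶ CFU/mL in PBS with calcium and magnesium, which complement needs.
3. Promptly mix one part cells with nine parts normal or heat-inactivated serum. The latter reveals losses unrelated to complement.
4. Count at zero, one and three hours, and calculate F = CFU(t)/CFU(0). Leave it uncapped, since values above one mean replication.
5. Repeat on separate days, and file the verdict from the medium giving higher survival.
6. Where possible, confirm with uncultured fecal cells from mice carrying only that isolate. Gut-derived cells have resembled minimal-medium cultures, but the evidence covers few strains.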